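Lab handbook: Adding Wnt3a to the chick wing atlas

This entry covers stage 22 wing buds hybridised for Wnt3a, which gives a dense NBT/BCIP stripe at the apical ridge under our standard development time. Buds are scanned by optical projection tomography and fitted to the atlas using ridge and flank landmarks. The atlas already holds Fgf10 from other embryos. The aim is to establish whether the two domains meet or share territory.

A quick overlay would wrongly put Wnt3a in Fgf10-positive mesenchyme. When stain conceals the ridge, its signal maps inward instead of standing off the surface.

1. Inspect the ridge's autofluorescence, because holes mean lost landmarks.
2. If it is obscured, stain new buds using a peroxidase-linked antibody and fluorescent tyramide, which leaves anatomy visible. Skip glutaraldehyde, which raises background.
3. Fit the anatomy first and reuse that warp for the signal, so that shape guides alignment.
4. Check remaining overlap in sections, because even fluorescent maps cannot reliably distinguish adjoining layers.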